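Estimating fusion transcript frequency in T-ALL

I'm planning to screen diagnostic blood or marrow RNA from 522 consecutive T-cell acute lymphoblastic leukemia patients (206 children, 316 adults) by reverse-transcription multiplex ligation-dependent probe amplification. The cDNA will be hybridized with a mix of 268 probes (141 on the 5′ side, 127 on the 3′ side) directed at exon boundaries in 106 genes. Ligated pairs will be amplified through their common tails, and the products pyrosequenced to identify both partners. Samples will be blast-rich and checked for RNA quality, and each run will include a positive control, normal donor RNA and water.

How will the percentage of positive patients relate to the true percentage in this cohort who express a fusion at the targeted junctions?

The two percentages can differ only through false positives or through missed fusions at the junctions the probes cover. Fusions involving other genes or exons, and rearrangements that activate an oncogene without making a chimeric transcript, fall outside the quantity you have defined.

False positives should be rare. A product forms efficiently only when a 5′ probe and a 3′ probe anneal side by side on the same cDNA and are ligated. Pyrosequencing then identifies both partners, so a nonspecific product is unlikely to be scored as a fusion. Normal donor RNA shows any background ligation, and the water control monitors reagent contamination and carryover.

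The main thing to weigh is whether a real fusion could be too scarce to detect. That would require few leukemic cells, degraded RNA, very weak expression or confinement to a small subclone. Your samples are blast-rich and checked for quality, and most recurrent T-ALL fusions are present in the bulk of the leukemic cells. The probes also need only a short intact stretch across the junction, so moderate RNA fragmentation is tolerated, and the positive control will reveal a failed run. An occasional minor subclone or a sequence variant at a ligation site could escape detection, but each missed patient lowers the result by only about 0.2 percentage points. Even five would cost only about one point.

Because any 5′ probe can pair with any 3′ probe, unexpected combinations of the targeted exons are detectable too. A patient with two fusions still counts once, and since you are testing the whole cohort, there is no sampling error in describing these 522 people.

The percentage testing positive should therefore closely match the true percentage of this cohort expressing a fusion at the targeted junctions, with any small shortfall coming from very low-level transcripts.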